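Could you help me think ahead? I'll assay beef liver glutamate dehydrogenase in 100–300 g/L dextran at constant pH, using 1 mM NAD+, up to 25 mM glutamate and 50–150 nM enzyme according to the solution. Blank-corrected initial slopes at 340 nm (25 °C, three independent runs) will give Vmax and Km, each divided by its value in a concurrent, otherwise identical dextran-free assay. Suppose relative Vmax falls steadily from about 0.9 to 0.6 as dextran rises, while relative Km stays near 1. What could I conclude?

The first thing to examine is the threefold range of enzyme concentration. Initial rate normally scales with enzyme, and each dextran result is divided by a control containing the same amount, so that factor cancels. Even 150 nM is far below the substrate concentrations, so binding does not deplete them. Cancellation would fail only if concentration changed the enzyme's response to dextran. Beef liver glutamate dehydrogenase does assemble into chains of hexamers, and crowding favours this, but 50–150 nM hexamer is only roughly 0.02–0.05 mg/mL, and chain formation has little effect on its specific activity. It is an unlikely source of a steady decline reaching 40%.

A second possibility is that slow mixing in viscous dextran hides the earliest, fastest part of the reaction, before NADH accumulates and inhibits it. To explain the result, the rate would have to fall by about 40% before or during the fitted interval. That much slowing should generally show as curvature, so well-mixed samples with linear early traces make this a minor concern.

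The supported conclusion is that dextran progressively lowers apparent maximal turnover, by about 10% at 100 g/L and 40% at 300 g/L, without detectably changing the apparent Km for glutamate. Apparent Vmax/Km therefore falls in roughly the same proportion. These values apply at the chosen pH and 1 mM NAD+, which need not be saturating, and an unchanged Km does not establish unchanged binding affinity. The pattern fits slower product release, a slower conformational step or a shift towards a less active form, but it does not distinguish excluded volume from viscosity or weak interactions with dextran. Comparisons with glucose at equal mass concentration and a small viscogen would help with that further question.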